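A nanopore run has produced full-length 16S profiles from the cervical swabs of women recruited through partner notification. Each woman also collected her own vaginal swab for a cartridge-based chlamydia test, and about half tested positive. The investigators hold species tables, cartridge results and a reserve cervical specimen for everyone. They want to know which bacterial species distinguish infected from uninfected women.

Each woman's two results arise from two separate collections. A light or localized infection can leave too little on the vaginal swab while supplying enough cervical DNA for sequencing. The cartridge's lower detection limit cannot compensate for organisms it never received.

Let p be prevalence, Se clinical sensitivity and Sp specificity. Infected women who test negative make up p(1−Se) of the cohort, and uninfected women who test negative make up (1−p)Sp. The infected fraction of negatives is therefore p(1−Se)/[p(1−Se)+(1−p)Sp].

With p at 0.5 and Sp near 1, sensitivities of 90% to 98% give roughly 9% to 2%. If a comparable fraction of cartridge-negative women have Chlamydia trachomatis reads, real infections could account for them all, and filtering the reads would leave cases among the controls.

It follows that you should search every profile before grouping, extract the discordant women's reserve specimens separately, and reclassify those confirmed by replicate species-specific qPCR. The algebra shows only plausibility, and direct evidence is sparse, so verify that blanks stay clean and doubly negative women seldom amplify.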